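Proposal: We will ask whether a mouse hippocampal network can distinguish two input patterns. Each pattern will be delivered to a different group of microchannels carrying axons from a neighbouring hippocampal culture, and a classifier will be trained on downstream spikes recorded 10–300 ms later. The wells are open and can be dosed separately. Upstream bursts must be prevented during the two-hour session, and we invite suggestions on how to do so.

Review: The unwanted activity and the wanted input belong to the same cells, a short distance apart. Suppressing a function common to both puts the input at risk from even slight spread. It is safer to target something that only the unwanted activity requires.

Both require action potentials, so the obvious candidate, tetrodotoxin, is a poor one. At 1 µM upstream it can cost about 90% of evoked downstream responses despite a counterflow, probably because some reaches the channel axons. Background firing downstream looks normal. Your classifier would receive mainly spontaneous activity, and you could conclude that the network cannot distinguish patterns it scarcely received.

Upstream bursts also require excitatory synapses, which axonal conduction does not. Specify upstream CPP and CNQX, each at 50 µM, with the downstream fluid 2 mm higher. Drop the 20 minutes following addition, and verify for both channel groups that responses cease upstream and continue downstream, using a sham exchange for comparison. The downstream peak may come somewhat earlier under blockade, so collect both training and test trials with the antagonists present.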